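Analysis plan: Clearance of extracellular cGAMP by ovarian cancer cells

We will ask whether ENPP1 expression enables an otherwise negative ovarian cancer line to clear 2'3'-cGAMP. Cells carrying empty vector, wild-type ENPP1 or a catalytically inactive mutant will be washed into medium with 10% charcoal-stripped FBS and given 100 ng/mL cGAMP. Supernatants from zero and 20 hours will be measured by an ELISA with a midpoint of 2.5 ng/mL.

We expect vector and mutant cultures to retain most of the input, with substantial loss confined to wild-type ENPP1 cultures. We will not assume background hydrolysis by serum. Ordinary FBS degrades cGAMP, but stripped FBS can lack that activity even though its bulk protein remains. Since support is limited to one commercial product, matched cell-free wells will verify our lot.

All baseline samples, and the vector, mutant and cell-free endpoints, will be diluted 40-fold, calculated as 100/2.5. Choosing dilutions for near-total loss would push these essential controls beyond the assay's range. Wild-type endpoints will be assayed at 40-fold, 10-fold and 2-fold dilutions, and we will use readings within the curve.

Recovery will be the endpoint concentration divided by baseline. The primary outcome, cell-dependent loss, will be one minus the ratio of culture recovery to cell-free recovery.

Poor cell-free recovery will prompt a repeat with another serum lot. Unexpected loss in vector or mutant cultures will prompt a check for residual ordinary serum and a test of rescue by an ENPP1 inhibitor.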